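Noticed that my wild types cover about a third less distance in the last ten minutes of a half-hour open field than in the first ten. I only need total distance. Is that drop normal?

Yes, that's normal. Mice explore most when the arena is new and slow down as they habituate, and a drop of about a third over half an hour is well within the usual range for wild types. Its size varies with strain, age and lighting.

Sum the full 30 minutes for each mouse and use that as your total distance, keeping the session length, lighting and time of day the same across groups. If you're comparing genotypes or treatments, save the five-minute bins when you export, since similar totals can hide different rates of habituation. There's no need to change your protocol.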